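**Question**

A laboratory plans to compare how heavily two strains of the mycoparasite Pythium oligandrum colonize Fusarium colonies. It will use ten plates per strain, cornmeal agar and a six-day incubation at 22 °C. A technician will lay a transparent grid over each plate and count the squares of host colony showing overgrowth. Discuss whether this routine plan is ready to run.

**Model answer**

The plan infers quantity from visible extent. This is reliable only if the amount per unit area is similar and little is concealed, because a square scores the same however much it contains.

Trichoderma can break both conditions, by thickening in place or invading beneath its host. Pythium may do likewise, although that needs testing. If so, the grid would understate colonization and could make unequal strains appear equal.

The plan therefore needs a direct measurement alongside the grid. Harvest all mycelium within each host outline, including that against the agar. Weigh, freeze and homogenize it, and extract a weighed portion. Use absolute qPCR with tenfold standards and primers specific to P. oligandrum, whose target has equal copy number in both strains. Calculate copies per colony, and use their log10 values to compare strains and to test whether the grid misses a difference.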